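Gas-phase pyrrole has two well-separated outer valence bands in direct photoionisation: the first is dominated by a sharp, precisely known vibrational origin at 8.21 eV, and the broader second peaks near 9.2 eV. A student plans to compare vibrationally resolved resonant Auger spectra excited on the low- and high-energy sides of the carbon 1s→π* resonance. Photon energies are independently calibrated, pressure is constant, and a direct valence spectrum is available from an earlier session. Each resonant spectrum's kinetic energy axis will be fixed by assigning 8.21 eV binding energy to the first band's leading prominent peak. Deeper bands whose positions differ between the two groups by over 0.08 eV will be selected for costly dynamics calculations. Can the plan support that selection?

The analyser records electron kinetic energies, and the plan converts them to binding energies using one peak in each spectrum. Any error in that peak's identity therefore passes to every deeper band. Independent photon calibration removes one source of offset, constant pressure limits another, and the second band lies about 1 eV away, too far to be mistaken for the first.

What remains is whether the leading prominent peak is always the vibrational origin. The origin's energy is fixed, but its intensity is not. It dominates direct photoionisation because the neutral and ionic ground vibrational states overlap well. Resonant Auger decay passes through a core-excited state with a different geometry, whose lifetime of several femtoseconds allows nuclear motion. Tuning across the resonance prepares different vibrational mixtures, which populate different levels of the final ion. The origin could thus dominate on the low-energy side yet become a weak shoulder on the high-energy side.

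The size of the resulting error matters. Pyrrole's ring stretching quanta are roughly 0.13 to 0.18 eV, so misassigning the peak by just one would exceed the 0.08 eV threshold. Unchanged deeper bands would appear to move, while bands that really moved by a similar amount could appear stationary. This may not happen, but the aligned spectra could not reliably exclude it, since their reference peaks would agree by construction. The earlier direct spectrum cannot settle it either, because its intensities need not carry over and analyser offsets can change between sessions.

I would not select bands for costly calculations on this calibration. The student should instead bracket each resonant measurement with direct valence spectra at a calibrated photon energy just below the resonance, using the same analyser settings and gas conditions. The 8.21 eV origin in those spectra should fix the kinetic energy axis, and only then should the 0.08 eV criterion be applied.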